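Every definition of normal describes some particular population. Apply it elsewhere, and its predictions lean toward the population left behind.

Mice, for instance, often bury about half the marbles placed in their cage, and drugs for anxiety are tested for their ability to reduce this. Mothers accompanied by pups bury hardly any. An experiment designed around the ordinary baseline expects behaviour that isn't there to suppress.

Likewise, experience with HIV antibodies suggests that macaques will quickly reject an antibody supplied by gene therapy. But one with mouse binding domains can remain effective for months. The gloomy forecast possibly reflects the exceptional number of mutations in the HIV antibodies.

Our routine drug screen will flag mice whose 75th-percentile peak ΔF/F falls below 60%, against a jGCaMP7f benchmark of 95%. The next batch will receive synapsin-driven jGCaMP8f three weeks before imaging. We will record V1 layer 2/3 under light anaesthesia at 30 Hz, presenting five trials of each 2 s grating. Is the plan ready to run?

The limit and the animals it will judge differ in something that directly sets the score, so the limit will expect the old population's values. As with the marbles and the rejection, the forecast is too high. A typical healthy mouse will score near 38%, and a harmless drug will appear to suppress vision.

The plan needs new limits. Although jGCaMP8f outperforms jGCaMP7f on single spikes, its grating peaks here are only about 0.4 times as large. Imaging at 30 Hz misses fleeting peaks, and faster decay and a more linear response probably lessen build-up. Use 38% only as a provisional centre. Before screening, record vehicle-treated jGCaMP8f mice with identical gratings, frame rate and trial count, and derive the flagging limit from the spread of their individual scores.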